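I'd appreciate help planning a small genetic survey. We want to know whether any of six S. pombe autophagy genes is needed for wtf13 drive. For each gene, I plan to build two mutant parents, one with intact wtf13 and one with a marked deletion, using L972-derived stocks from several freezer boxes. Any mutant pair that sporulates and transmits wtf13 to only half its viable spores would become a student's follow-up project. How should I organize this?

Sequence the closest antidote-only paralogs, especially wtf18, in both finished parents of every cross, including your controls. Some supposedly isogenic stocks carry a spontaneous allele, wtf18-2, that shields spores from wtf13. Expect transmission of nearly nine tenths without it, about three quarters with it in the driver parent only, and about half with it in both. It could thus mimic either a partial or a complete requirement for an autophagy gene and send your student after the wrong cause.

Amplify wtf13 and the paralogs with unique flanking primers, Sanger-sequence the whole genes, and align them to the reference and the driver. Inspect the last exon for driver-like stretches, repeat number and C-terminal residues. Checking only the founders is insufficient, because wtf18-2 itself appeared during routine strain building.

Delete wtf18-2 from each carrier. Then cross every mutant pair alongside a screened pair with normal autophagy genes, and compare the fractions of viable spores inheriting wtf13. Assign follow-up projects only for mutants that lose drive with wtf18-2 absent from both parents.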